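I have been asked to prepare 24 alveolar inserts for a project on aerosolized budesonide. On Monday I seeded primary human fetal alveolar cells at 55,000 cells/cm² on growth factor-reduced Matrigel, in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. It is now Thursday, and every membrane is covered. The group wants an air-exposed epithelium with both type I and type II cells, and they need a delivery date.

I could remove the apical medium today, but that would cost me type II cells. This first sheet is mostly type I-like. HTII-280+ type II cells accumulate on top of it afterward, and they do so better under liquid. Air is useful later, for maturing the population I have built.

So I will keep both chambers filled until day 14, feeding the same medium every two to three days. Then I will empty the apical chamber and deliver on days 21–28. If the group is pressed, I can offer seven days submerged plus seven in air.

The evidence for these timings is narrow, so I need to check our lot. I will stain spare submerged inserts today and on days 7, 14, and 21, calculating 100 × HTII-280+ cells / total nuclei alongside cells per area. I expect a plateau around one cell in ten, and I will move the lift to match it. Pro-SP-C would mislead me, because nearly all these immature cells express it. Before handing over, I will check junctions and phosphatidylcholine.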